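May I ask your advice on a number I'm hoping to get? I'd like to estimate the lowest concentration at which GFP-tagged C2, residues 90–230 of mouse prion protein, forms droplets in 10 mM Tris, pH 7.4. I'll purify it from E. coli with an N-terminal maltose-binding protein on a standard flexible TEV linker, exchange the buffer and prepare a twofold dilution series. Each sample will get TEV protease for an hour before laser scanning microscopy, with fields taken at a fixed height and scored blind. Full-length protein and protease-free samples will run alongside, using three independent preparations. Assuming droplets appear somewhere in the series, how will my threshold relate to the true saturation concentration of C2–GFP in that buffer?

I start with what the microscope detects, which is GFP concentrated into objects large enough to see. Aggregates would qualify too, and C2 could aggregate on losing its solubilising partner, particularly if its disulfide hasn't formed properly. With no liquid phase at all, I might still see protease-dependent specks that the protease-free samples wouldn't explain. However, I'd expect those to be irregular and not to merge, so I would count only round objects that fuse or dissolve on dilution. Taking the droplets as real, this doesn't overturn the measurement.

Could incomplete cleavage hide them? Uncleaved fusion would lower the available C2–GFP, but half would have to remain to cost one dilution step. An accessible flexible linker, next to the disordered start of C2, should be mostly cut within an hour with adequate TEV. A gel would confirm that.

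Then I consider detection. Just above saturation there is very little dense phase, so droplets are sparse, small and slow to nucleate, and they may settle below a fixed imaging plane. Adsorption also removes some protein. These effects all raise the apparent threshold, probably modestly if I image near a passivated coverslip.

I therefore expect your threshold to be a reasonable upper estimate, at or somewhat above the true saturation concentration, roughly within one or two twofold steps. I would report the lowest positive and highest negative concentrations, bearing in mind that the true value could lie slightly below both. Measuring C2–GFP in the supernatant after pelleting the droplets would sharpen the number.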